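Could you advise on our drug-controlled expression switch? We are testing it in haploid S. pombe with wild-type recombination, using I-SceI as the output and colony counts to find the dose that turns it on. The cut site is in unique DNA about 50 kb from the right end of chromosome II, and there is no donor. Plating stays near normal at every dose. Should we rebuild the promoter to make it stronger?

Reading those plates at face value could make you discard a working switch. That chromosome tip is dispensable. After a cut, degradation can travel roughly 20 kb inward to a repeat that recombines to gain a new end. The site is lost, and almost all cells can survive.

Keep the promoter for now. Induce active and inactive I-SceI, and measure intact target during the first hours by quantitative PCR across the site, normalized to an uncut locus. Efficient cutting with normal plating means the readout is at fault. This rescue has been characterized at very few sites, so also map several survivors by PCR over tens of kilobases inward and sequence the junctions.

Then repeat your dose series with the target at an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. After confirming that cutting kills there, divide induced by uninduced colony counts at each dose and normalize to a no-site strain given the same dose. Lower survival means more cutting. Shorten induction if the doses all kill equally well.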